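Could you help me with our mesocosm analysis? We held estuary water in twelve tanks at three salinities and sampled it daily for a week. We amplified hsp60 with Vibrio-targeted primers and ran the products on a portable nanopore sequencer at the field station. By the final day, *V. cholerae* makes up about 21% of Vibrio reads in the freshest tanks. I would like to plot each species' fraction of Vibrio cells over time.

Your reads are a sample of PCR products, whose proportions were shaped by extraction, gene copies and amplification before anything reached a pore. A different sequencer does not undo that. *V. cholerae* and *V. vulnificus* tend to come out high, possibly through primer affinity and because each of their two chromosomes bears hsp60. Your 21% could be roughly double the cell fraction, although support for that size is slim and your conditions could even reverse the direction.

First, screen out other genera, match reads to references covering both copies, and combine them by species.

Next, take balanced and skewed mixtures of counted cells from extraction through nanopore sequencing. The balanced one supplies e = read fraction / cell fraction for each species. For every tank and day, plot p_i = (r_i/e_i) / Σ(r_j/e_j), with r as the read fraction. Simply halving the curve would fail because inflation changes with composition.

Finally, check that you recover the skewed mixtures, draw bands covering plausible efficiencies for uncalibrated species, and use total Vibrio qPCR to spot sparse samples.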